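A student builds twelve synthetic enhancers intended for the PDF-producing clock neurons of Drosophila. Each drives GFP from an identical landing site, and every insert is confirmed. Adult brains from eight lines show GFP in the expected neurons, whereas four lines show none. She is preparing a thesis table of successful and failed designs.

1. What would hastily writing "four inactive enhancers" get wrong?

It assumes those lines retain their clock neurons. Lost or altered cells also give no GFP, whatever the insert checks and sister lines show.

2. What should she do first?

She should stain roughly ten brains per line for both GFP and PDF, an independent marker, including a positive line of equal age.

3. How should she interpret the staining?

Normal PDF neurons without GFP indicate no detectable activity at that age. If both signals are absent despite a working stain, she must report the line as inconclusive.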